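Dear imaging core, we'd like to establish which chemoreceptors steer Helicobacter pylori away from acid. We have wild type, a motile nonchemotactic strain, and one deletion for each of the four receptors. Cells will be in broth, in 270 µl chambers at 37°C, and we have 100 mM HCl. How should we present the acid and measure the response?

Dear colleagues, before choosing equipment, notice that each receptor mutant lacks just one of several related parts. When another part can produce the same behaviour, the deleted one appears to contribute nothing. Golgi export is an example: cargo leaves on time without the sorting factor AP-1, because tubules provide another exit.

In your organism, two receptors can each sustain acid escape, so your panel would underrate both. Pipetting in acid and scoring a band minutes later could then hand the credit to the wrong receptor. A bandless mutant can flee a local gradient even faster than wild type, probably because the bolus tests behaviour in a wholly acidified chamber. Adding the gene back won't uncover that.

Please bring double deletions as well. We'll load your acid into a microinjection needle and start near 0.4 picolitres per minute, maintaining a tiny gradient without altering bulk pH. We'll record at 30 frames per second, from five seconds before insertion to 30 afterward, taking at least three movies per strain. Wild type should clear in about ten seconds and the nonchemotactic strain should stay evenly spread. Assign the sensors by finding the pair whose joint loss abolishes escape.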